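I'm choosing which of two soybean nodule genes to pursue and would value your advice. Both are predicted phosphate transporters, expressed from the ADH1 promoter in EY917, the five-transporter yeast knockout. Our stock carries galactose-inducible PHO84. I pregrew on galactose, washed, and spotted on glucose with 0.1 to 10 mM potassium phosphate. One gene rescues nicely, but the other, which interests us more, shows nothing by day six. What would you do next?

Keep the second gene for another round. Your assay asks it to provide all the phosphorus a colony needs, so modest activity could look like none.

1. Replace the galactose preculture with selective glucose medium containing 1 mM glycerol-3-phosphate (G3P), an organic source that sustains the knockout. Harvest at an OD₆₀₀ of 1, wash, and leave without phosphorus for four hours.
2. Make paired glucose plates at 0, 0.1, 1 and 10 mM phosphate. Add filter-sterilized G3P to 1 mM in one of each pair after cooling. This matters most, because the candidate now only has to improve existing growth.
3. Spot both constructs beside the empty vector, a known transporter and wild type. Allow about three days at 28°C with G3P and up to six without.
4. Judge the margin over the empty vector within each plate. A margin confined to G3P plates points to weak transport only if it depends on phosphate.

The evidence for this tactic covers few proteins, so follow a positive with liquid growth, cellular phosphorus and ideally tracer uptake. Its role in nodules will need testing in soybean.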